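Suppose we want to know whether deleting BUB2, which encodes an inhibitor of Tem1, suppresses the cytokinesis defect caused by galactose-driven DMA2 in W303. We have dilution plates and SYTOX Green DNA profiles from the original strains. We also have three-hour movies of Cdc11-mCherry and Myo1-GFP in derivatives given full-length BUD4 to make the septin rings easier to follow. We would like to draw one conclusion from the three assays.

Write each observation as Y(step, allele), where the step is septin clearance, constriction, division or growth. Our movies supply Y(constriction, repaired), and our DNA profiles supply Y(division, truncated). Joining them assumes that Y(division, repaired) equals Y(division, truncated).

That equality can fail. Under excess Dma2, hyperactive Tem1 permits clearance and proliferation with either allele, but brings back the 1C peak only with the native truncation. Repairing every strain would remove the mismatch while hiding the fuller rescue. Whether bub2Δ behaves likewise must be measured, so we need both terms.

Make wild-type, GAL-DMA2, bub2Δ and GAL-DMA2 bub2Δ strains with each allele and identical tags. For each step and allele, calculate:

Rescue = Y(GAL-DMA2 bub2Δ) − Y(GAL-DMA2).

This is meaningful only where GAL-DMA2 falls below its matched control. The bub2Δ strain reveals effects of the suppressor alone.

Take clearance and constriction from movies, including collars that vanish without splitting. Take division from 1C recovery, inducing 30 minutes before G1 release and sampling into the second cycle. Take growth from plates. The answer is a table of four steps by two alleles, showing where rescue depends on BUD4.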